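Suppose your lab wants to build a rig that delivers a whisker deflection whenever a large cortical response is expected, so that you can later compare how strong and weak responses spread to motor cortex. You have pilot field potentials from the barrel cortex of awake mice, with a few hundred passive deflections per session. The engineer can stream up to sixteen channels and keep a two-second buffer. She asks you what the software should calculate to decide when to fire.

Fit the frequency band of your synchronization measure before she codes anything. The trigger can only be as selective as its forecast, and the familiar 1–5 Hz band, a legacy of anesthetized work, can cost you about a third of the variance you could predict in a waking mouse.

Take one channel near layer 4, since streaming the others is unlikely to buy anything. From the buffer, divide the power in a candidate band by the power at 1–50 Hz. Try a few lower edges beginning at 1 Hz, and push the upper edge from 5 Hz all the way to 40 Hz or beyond. Combine each candidate with the baseline-subtracted voltage just before onset, predict the response, and choose by five-fold cross-validation. Then verify the advantage over 1–5 Hz on trials you withheld.

Ask her to make both edges adjustable for each recording, with roughly 1–27 Hz as the default. Offline accuracy does not guarantee live performance, so interleave randomly timed deflections and check that the triggered responses really are larger.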